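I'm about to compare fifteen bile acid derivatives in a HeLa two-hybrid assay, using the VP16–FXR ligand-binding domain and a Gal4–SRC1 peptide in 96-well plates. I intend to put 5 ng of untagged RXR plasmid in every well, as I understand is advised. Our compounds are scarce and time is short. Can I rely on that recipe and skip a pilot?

Include RXR, but run one pilot plate first. Weaker bile acids can look inactive in this assay without it, yet 5 ng is just a starting guess from transactivation work. Test vehicle, obeticholic acid and chenodeoxycholic acid with no RXR and with several doses around 5 ng, keeping total DNA constant. Compare baselines and induction, and use empty VP16 plus RXR to confirm dependence on FXR. None of this consumes your derivatives. Then run all fifteen at the lowest effective RXR dose, describing their signals as recruitment in its presence.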